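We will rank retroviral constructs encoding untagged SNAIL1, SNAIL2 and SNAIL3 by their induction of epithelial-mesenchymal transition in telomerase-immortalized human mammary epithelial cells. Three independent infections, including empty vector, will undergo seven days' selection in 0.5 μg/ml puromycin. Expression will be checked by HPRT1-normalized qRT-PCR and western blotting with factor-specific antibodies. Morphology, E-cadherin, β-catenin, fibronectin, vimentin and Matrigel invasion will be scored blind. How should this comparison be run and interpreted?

The constructs will be ranked directly by how far each shifts the cells from empty vector, and that order will stand as their ability to induce the transition in this line. Strong induction will mean spindle morphology, loss of E-cadherin and junctional β-catenin, gain of fibronectin and vimentin, and increased invasion. All constructs will be run in parallel and scored at the same time after selection, once uninfected controls have died. Each infection will count as one replicate, and constructs whose differences fall within the variation between infections will be tied.

Separate antibodies cannot show that the three proteins are equally abundant, so SNAIL3 could rank below SNAIL1 because less of it accumulates. That would matter for a claim about activity per molecule. Here we are comparing constructs, and the stability of the encoded protein is part of what makes one effective. A construct that yields a short-lived protein and little transition really is the weaker inducer. The qRT-PCR and blots will confirm that each is expressed, and the ranking needs no adjustment for protein level.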